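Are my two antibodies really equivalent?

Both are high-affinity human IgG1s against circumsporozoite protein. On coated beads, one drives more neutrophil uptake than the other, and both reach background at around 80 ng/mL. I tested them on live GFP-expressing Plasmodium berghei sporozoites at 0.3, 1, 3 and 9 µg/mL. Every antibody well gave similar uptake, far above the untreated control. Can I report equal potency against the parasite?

You cannot yet, because all four doses were probably saturating. Beads can make potent antibodies look far weaker than they are on live sporozoites, where a few ng/mL can drive strong uptake. Your upper doses may also kill parasites directly. Repeat with 80, 16, 3.2, 0.64, 0.13 and 0.026 ng/mL, so that the series starts where your bead signal ends. Keep volume and parasite numbers constant, and retain the untreated control. There are few data on where live curves turn over, so adjust until you see both slopes, and compare the antibodies there.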